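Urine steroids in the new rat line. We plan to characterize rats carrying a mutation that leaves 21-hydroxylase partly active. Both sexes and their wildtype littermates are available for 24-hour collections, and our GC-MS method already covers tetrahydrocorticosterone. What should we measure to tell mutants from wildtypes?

Urinary metabolites reflect the enzyme block, which raises progesterone and lowers corticosterone. In one deficient mouse model, tetrahydrocorticosterone can be undetectable even in wildtype males, while a tetrahydroprogesterone with three extra hydroxyls rises in mutants of both sexes.

1. Make that progesterone metabolite your first candidate, since male rats might share the problem.
2. Retain pregnanediols, 11-oxo-pregnanediol and tetrahydrocorticosterone, since rats may differ.
3. Run full scans on three or four animals per sex and genotype, normalizing to creatinine to correct for dilution.
4. Drop tetrahydrocorticosterone wherever wildtypes read blank, because no decrease can show. Validate whichever marker separates genotypes in new rats.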